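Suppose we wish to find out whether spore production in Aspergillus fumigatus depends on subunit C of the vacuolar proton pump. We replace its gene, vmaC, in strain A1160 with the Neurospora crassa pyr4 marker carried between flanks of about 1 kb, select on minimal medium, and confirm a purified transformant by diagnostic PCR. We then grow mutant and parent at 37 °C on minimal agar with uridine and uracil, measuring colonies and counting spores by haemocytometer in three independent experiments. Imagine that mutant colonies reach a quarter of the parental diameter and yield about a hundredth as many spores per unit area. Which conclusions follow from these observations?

A haemocytometer counts the spores released into suspension, so the first question is whether a smaller colony alone could explain the result. A quarter of the diameter means a sixteenth of the area, but the counts are already corrected for area. If sporulation were unaffected, density should be broadly similar. A proportionally larger immature margin or poorer harvesting could lower it somewhat, but would have to hide about 99% of the spores to explain this difference. Thin, sick or developmentally delayed mycelium could contribute much more. That would still be a real loss of spore production, although it limits claims about mechanism.

The strains also differ in pyrimidine metabolism, because A1160 is a pyrG auxotroph and the mutant carries pyr4. Uridine and uracil in the test medium largely remove that difference. Inadequate supplementation would chiefly handicap the parent, and weak pyr4 expression would be covered by the supplements, so the marker is an unlikely cause of the mutant's defect.

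Finally, a single transformant could carry an unrelated mutation or a disturbed neighbouring gene. Such an event would have to produce a severe phenotype by coincidence, whereas poor growth and sporulation are expected when the vacuolar pump is disabled. A1160 is also deficient in non-homologous end joining, making ectopic integration uncommon. Restoring vmaC would provide formal confirmation, but the deletion is much the likeliest cause.

The observations therefore support the conclusion that vmaC is needed for normal radial growth and normal spore production on this medium at 37 °C. Spore density falls about a hundredfold, implying roughly 1,600-fold fewer spores per colony if the sampled areas are representative. The gene is not absolutely required for viability or spore formation under these conditions, since the mutant grows and makes some spores. The results do not establish a dedicated role in development, because impaired acidification and general poor growth could account for the reduced sporulation.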